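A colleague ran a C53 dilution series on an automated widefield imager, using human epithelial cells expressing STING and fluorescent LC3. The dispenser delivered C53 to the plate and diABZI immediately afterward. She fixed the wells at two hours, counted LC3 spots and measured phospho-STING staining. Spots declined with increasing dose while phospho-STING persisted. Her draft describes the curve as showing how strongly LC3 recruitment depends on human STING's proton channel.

The curve may partly measure a transport block. When C53 arrives with the agonist, STING can collect in puncta without ever reaching the Golgi. Those puncta still support TBK1 activation and STING phosphorylation, so her control stain says nothing about delivery to the vesicles where most LC3 is lipidated. Dose dependence would fit either explanation. Laboratories disagree about this block, and she should look for it directly in her line.

She should first fix agonist-only wells at 0, 30, 60, 90 and 120 minutes and stain STING and GM130. For each cell, she should divide Golgi-overlapping STING intensity by total STING intensity. The dispenser should then add C53 when that fraction peaks, before LC3 spots appear, with fixation still two hours after diABZI. Agonist-only, C53-only and simultaneous wells belong on the same plate.

She also needs confocal images showing passage into and out of the Golgi, since widefield imaging can blur nearby vesicles into the stacks. Spot loss with transport preserved would support her interpretation, although other drug effects remain possible.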